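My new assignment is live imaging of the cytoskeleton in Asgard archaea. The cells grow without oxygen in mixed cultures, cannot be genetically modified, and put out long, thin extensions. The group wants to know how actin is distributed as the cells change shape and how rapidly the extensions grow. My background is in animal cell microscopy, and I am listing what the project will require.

First I need a probe with a record of labelling these cells. My instinct is to pick whichever follows fast filaments best in animal cells, but close chemical relatives part ways on archaeal actin. In Lokiarchaeum ossiferum, plain FastAct (SPY650-FastAct) lights up the body and its extensions, while FastAct_X and SiR-actin leave them nearly invisible. So I start with plain FastAct, one part stock per thousand of culture, for no less than three hours, on uncoated glass and without oxygen throughout.

Next I need a speed measurement that the probe cannot affect, since staining can slow extension about twofold. Every fluorescence session must include untreated cells from the same bottle under phase contrast. I will register each movie on the cell body and read length gained per minute from kymographs. Untreated cells give the biological rate, and stained speed divided by untreated speed describes the disturbance.

Finally, this guidance comes from a single species. With any other lineage, I should try alternatives alongside it and keep the lowest dose that shows extensions still moving.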